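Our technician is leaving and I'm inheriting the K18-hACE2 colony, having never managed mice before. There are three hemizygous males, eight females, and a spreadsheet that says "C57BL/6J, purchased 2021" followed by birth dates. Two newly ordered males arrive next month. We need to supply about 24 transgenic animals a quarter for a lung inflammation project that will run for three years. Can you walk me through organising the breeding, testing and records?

Breed hemizygous males to noncarrier C57BL/6J females, which gives half transgenic pups. Before your technician leaves, get the supplier stock number, parentage, genotyping protocol and animal protocol details. Ask what the colony has been crossed to since 2021 and whether the new males are carriers, since the spreadsheet establishes neither.

Genotype all eleven animals with the supplier's assay, including positive, negative and water controls. If carriers have ever been intercrossed, use an assay that resolves zygosity.

Also test everyone, including new purchases, with a PCR that distinguishes intact Nnt from the 6J deletion. K18-hACE2 was founded on C57BL/6J × SJL/J, so even vendor mice may carry an intact copy of this redox gene, and mixed background can affect inflammation. Choose breeders homozygous for the deletion, backcrossing to 6J if needed, and test pups until both parents are verified homozygotes.

If the new males are vendor hemizygotes, I'd rebuild from them with bought 6J females. If they are wild type, use your own carriers. Either way, check the sires with a SNP panel that distinguishes 6J from 6N and SJL, since the deletion alone doesn't prove purity.

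At six weaned pups per litter, you need eight litters a quarter, so aim for ten. Five or six continuously mated pairs should do it, doubled if the project uses one sex. Pair at seven to eight weeks, ear punch for identification and genotyping at about two weeks, and wean at three. Replace breeders in rotation at seven to eight months, or after two months without a litter. For age-matched cohorts, set up matings together about twelve weeks before you need eight-week-old mice. Buying replacement females limits drift.

Give each mouse a row recording ID, sex, birth date, parents, source, generation, transgene and Nnt genotypes, cage and fate, and keep a separate log of matings and litter sizes. Review both weekly, and save noncarrier littermates if the project needs transgene controls.

Check the females' ages first, because any much over six months that have never bred are poor starters, and replacements could join next month's delivery.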